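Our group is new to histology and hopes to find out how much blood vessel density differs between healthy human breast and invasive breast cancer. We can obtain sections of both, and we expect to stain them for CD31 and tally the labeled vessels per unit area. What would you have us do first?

Such tallies arise only from vessels that your stain makes visible. Invasive cancer vessels show CD31 and generally lack CD36, but healthy lobular capillaries can show CD36 alone, making cancer seem disproportionately vascular.

Reports from different labs conflict, so first co-stain a few sections of each tissue for both markers and laminin. Within lobules, look for laminin-wrapped, CD36-only structures with a lumen, single-file red cells or a connection to CD31-positive vessels. If these hold traces of CD31, more sensitive staining may expose them. Stay with a CD31 stain that misses almost none. Otherwise, begin by counting confirmed vessels with either marker.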